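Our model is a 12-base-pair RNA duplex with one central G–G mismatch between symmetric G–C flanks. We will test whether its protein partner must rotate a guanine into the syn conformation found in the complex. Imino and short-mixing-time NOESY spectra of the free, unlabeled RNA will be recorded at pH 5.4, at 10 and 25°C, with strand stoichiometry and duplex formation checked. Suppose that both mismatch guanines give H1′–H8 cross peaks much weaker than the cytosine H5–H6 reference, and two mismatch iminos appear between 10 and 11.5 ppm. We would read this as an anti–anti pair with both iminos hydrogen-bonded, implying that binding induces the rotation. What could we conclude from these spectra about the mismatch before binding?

I have stoichiometry and duplex formation covered, so a hairpin isn't my concern, and short mixing limits spin diffusion. A fixed syn guanine has an H1′–H8 distance near 2.5 Å and should rival the cytosine reference, whereas anti, near 3.7 Å, gives about a tenth of that. Two weak peaks therefore argue against one permanently syn guanine.

But the symmetric flanks also make syn–anti and anti–syn arrangements about equal in energy, so the guanines could trade roles. With fast exchange, each would be syn half the time, and I'd expect roughly half the reference volume. Careful integration could distinguish that from anti. With exchange on the microsecond to millisecond scale, however, the H8 lines could broaden and both cross peaks could become very weak, even though every molecule contains a syn guanine. Two temperatures only 15 degrees apart need not escape that regime.

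Do the iminos rescue the reading? At pH 5.4 their exchange with water is slow, which makes even unpaired guanine iminos visible, especially in the cold. Those also resonate around 10 to 11.5 ppm. A syn–anti pair with one bonded and one exposed imino could therefore give both signals. Nor do two peaks exclude flipping, since they could represent either slowly exchanging states or averaged signals from guanines made inequivalent by the rest of the duplex.

That leaves me with two models that could fit these observations and have opposite implications. In one, the protein must rotate a base, and in the other, it captures a syn guanine already present.

I would conclude only that there is no evidence for a single, static syn guanine. Anti–anti pairing, two imino hydrogen bonds and induced rotation all remain unestablished. Before claiming more, I'd compare integrated cross-peak volumes and H8 linewidths at both temperatures, since anti–anti becomes persuasive only if sharp, fully accounted-for H8 signals still give anti-sized NOEs.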